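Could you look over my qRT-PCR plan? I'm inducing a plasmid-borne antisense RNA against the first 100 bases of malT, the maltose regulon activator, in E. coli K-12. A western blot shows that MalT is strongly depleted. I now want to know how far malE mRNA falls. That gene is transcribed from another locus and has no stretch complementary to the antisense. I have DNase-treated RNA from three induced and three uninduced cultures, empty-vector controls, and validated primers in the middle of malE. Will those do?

Yes, use the primers you have.

Position becomes a concern when you measure the transcript that an antisense binds. The paired site may be lost while downstream RNA survives, so that measurement calls for one primer inside the targeted region and one outside. Findings on this vary between labs, and you should compare both positions if you ever quantify malT RNA itself.

Your antisense has nothing to pair with in malE, however. Losing the activator reduces transcription initiation, which a mid-gene amplicon reports perfectly well.

1. Reverse-transcribe equal amounts of RNA with random primers, including controls without reverse transcriptase.
2. Run malE alongside a reference gene that is stable under induction and amplifies with similar, near-complete efficiency.
3. Subtract reference Ct from malE Ct for each culture. Subtract the uninduced mean from the induced mean to obtain ΔΔCt.
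4. Report 2^(−ΔΔCt) as the fraction remaining, with uncertainty based on the biological replicates.
5. Repeat the calculation for the empty-vector cultures to exclude an effect of inducer alone.

With clean controls, take the malE result at face value.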